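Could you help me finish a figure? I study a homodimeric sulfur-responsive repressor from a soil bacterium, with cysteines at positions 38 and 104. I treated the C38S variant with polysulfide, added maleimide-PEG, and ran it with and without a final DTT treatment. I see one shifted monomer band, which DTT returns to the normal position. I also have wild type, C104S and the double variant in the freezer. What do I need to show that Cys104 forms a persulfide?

You first need a lane of polysulfide-treated protein that never saw maleimide-PEG. Your shift supports sulfur incorporation, but labeling can break a sulfur bridge between subunits. Even a completely dimeric sample could give your result.

Treat all four proteins at 20 µM with 0.5 mM polysulfide at pH 8 for 15 minutes at 30 °C. Prepare reduced controls with 1 mM DTT and oxidized controls with 5 mM CuCl₂. Divide each sample into three portions, leaving one unlabeled, giving one 2 mM maleimide-PEG, and giving one label followed by excess DTT. Run them unboiled on non-reducing SDS-PAGE.

For each protein, calculate dimer/(dimer + monomer) from the unlabeled band intensities. If C38S is already monomeric, your result supports a persulfide or longer chain. If it is a dimer that disappears on labeling, report a probable labile sulfur bridge. The copper control cannot settle this, because ordinary disulfides survive labeling.

Finally, measure intact masses with and without iodoacetamide. A trapped persulfide adds 89 Da. Inspect the dimer range too, since MALDI can show monomer peaks from crosslinked samples.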